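An immunologist might assume that an isolated HIV coat subunit will capture any antibody aimed at it, since familiar laboratory antibodies bind it well. Yet patients' antibodies to one of its sugar sites often escape capture, perhaps because they favour the complete coat, and so are undercounted.

Gene regulation has a counterpart. A mutant of the activator EWS/FLI can seem almost dead on a lone DNA repeat but work on the whole promoter, possibly aided by neighbouring factors. Normal protein works on both. Each reduced system satisfies its control while missing real activity.

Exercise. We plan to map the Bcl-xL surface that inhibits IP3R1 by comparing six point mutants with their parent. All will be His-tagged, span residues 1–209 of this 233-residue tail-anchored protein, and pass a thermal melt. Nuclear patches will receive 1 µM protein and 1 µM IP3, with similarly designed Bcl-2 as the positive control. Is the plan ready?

Solution. A partial molecule is being trusted because a different one tolerates the same reduction, although dependence on surrounding structure varies between molecules. The absent anchor matches the rest of the coat or promoter, and Bcl-2 matches the reassuring controls. Even the parent will probably look inactive, leaving important and irrelevant mutations indistinguishable.

The plan needs rebuilding. Present evidence, though slight, is that purified Bcl-xL requires its anchor to inhibit while Bcl-2 does not. Put the mutations into residues 1–233, and check every intact mass for tail clipping. A melt cannot certify function, since the truncation is the more stable form. Instead, titrate each protein against dye-loaded liposomes with 100 nM Bax and 20 nM cBid, and begin recording once the parent halves release near 20 nM.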